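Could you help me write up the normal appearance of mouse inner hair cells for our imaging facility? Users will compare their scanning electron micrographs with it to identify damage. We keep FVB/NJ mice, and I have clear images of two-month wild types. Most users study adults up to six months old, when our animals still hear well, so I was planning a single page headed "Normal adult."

Make a page for each age, using wild types at matched cochlear positions. Despite good hearing, FVB/NJ cuticular plates can enlarge and develop a small knob by about four months, so your young images could make healthy older cells look damaged. Confirm this locally, since the evidence comes from one colony. Tell users to score against controls of the same age and to resolve doubtful bulges by transmission electron microscopy of radial sections. Normal plates remain uniformly dense inside, whereas diseased plates may be discontinuous or pushed to the cell border.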